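On culture plastic, a heavy coating of polydopamine alone makes human mesenchymal stem cells attach more firmly but divide more slowly. Viability signal, such as CCK-8, runs above the uncoated control for about 12 hours, then below it at 24–72 hours. A single reading can therefore wrongly suggest either better growth or toxicity. Results differ between labs, so check this in your system. Your best bet for growth is a light coating, or collagen on top.

The later signal is lower because slower division leaves fewer cells, with similar activity per cell. Stronger adhesion may divert energy from division into local movement, or surface chemistry and altered protein adsorption may be responsible. Expect the decrease from the coating but not from free polydopamine. That isn't a like-for-like comparison, since physical form or dose could matter as well as contact.

The full pattern holds for human marrow mesenchymal stem cells in 10% serum, on tissue culture polystyrene coated overnight with 1–2 mg/ml dopamine at pH 8.5. The decrease extends to endothelial cells, fibroblasts and some cancer lines, and to glass, titanium alloy and plasma-treated silicone. Coating still makes sense for firm attachment or anchoring proteins. Where cells barely attach, it might give a net gain, but check before relying on that.

Anyone using a heavy coating alone should compare signal and cell number with uncoated wells at about 6, 24 and 72 hours. If both end lower, confirm with EdU and a dead-cell stain; if only signal does, look for interference or altered metabolism; if neither does, the deficit doesn't apply.

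1. Use dilute dopamine or brief coating, working toward the low end of 0.1–2 mg/ml or 0.5–24 hours, where you can expect little change in signal. If you need a heavy layer, graft on collagen, which can raise the signal, and treat that as a separate group. Don't count on serum as a substitute.
2. Seed coated and uncoated 96-well plates together, at no more than about 4,000 cells per well, and fewer for longer runs.
3. Subtract cell-free blanks and divide each reading by its time-matched control.
4. Estimate cell number from DNA content. Activity per cell is blank-corrected signal divided by cell number.
5. Rule out artifacts by exposing the reagent and its colored product to cell-free coatings, and by repeating with an ATP assay.
6. If adhesion matters, measure the fraction of cells retained after inverted centrifugation at 900 g for 10–15 minutes, since lighter coatings may not keep that benefit.

By default, coat lightly or add collagen, and read viability early and late alongside cell number.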